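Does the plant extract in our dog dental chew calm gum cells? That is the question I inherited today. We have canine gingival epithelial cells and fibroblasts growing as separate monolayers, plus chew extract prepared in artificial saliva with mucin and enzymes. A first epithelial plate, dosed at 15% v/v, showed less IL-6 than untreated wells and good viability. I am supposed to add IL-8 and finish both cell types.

I can't credit the chew yet. In human oral epithelial cells, saliva with mucin and enzymes can itself lower IL-6 while raising IL-8, and in fibroblasts it can raise both. Dropping the proteins offers no guarantee, since plain salt recipes can lift epithelial IL-8 tenfold or more with viability intact. That knowledge is limited and may not transfer to dogs, so I must measure my own blanks.

Each cell type will get 0, 1, 2.5, 5, 10 and 20% chew-free saliva, with supernatants read undiluted, 1:5 and 1:25. For each cytokine I'll calculate blank over untreated. My working percentage is the highest that keeps both ratios inside limits fixed beforehand from control scatter, counting decreases as well as increases. If none qualifies, I'll make the extract in culture medium or qualify a 3D tissue.

Then I'll vary the chew dose at constant total saliva and divide by the matching blank, showing raw concentrations and vehicle ratios alongside. A known inflammatory stimulus must still work in that vehicle, and I want the result repeated in cells from other dogs.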